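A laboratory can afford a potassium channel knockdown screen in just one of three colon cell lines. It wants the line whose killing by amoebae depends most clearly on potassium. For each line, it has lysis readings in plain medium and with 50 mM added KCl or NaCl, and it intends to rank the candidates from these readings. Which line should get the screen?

Sodium also protects, so each salt has its own half-inhibitory concentration, I. In the simplest case, the fraction of killing left at dose c is 1/(1 + c/I). This approaches zero for both salts when c greatly exceeds I, so even a selective line can rank last at 50 mM. The ratio I(control)/I(KCl), however, does not depend on dose.

In every line, titrate KCl, NaCl and choline chloride twofold from about 1.5 to 50 mM. Prefer a line with both ratios reliably above one, provided potassium sulfate at half the molarity reproduces its KCl curve.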